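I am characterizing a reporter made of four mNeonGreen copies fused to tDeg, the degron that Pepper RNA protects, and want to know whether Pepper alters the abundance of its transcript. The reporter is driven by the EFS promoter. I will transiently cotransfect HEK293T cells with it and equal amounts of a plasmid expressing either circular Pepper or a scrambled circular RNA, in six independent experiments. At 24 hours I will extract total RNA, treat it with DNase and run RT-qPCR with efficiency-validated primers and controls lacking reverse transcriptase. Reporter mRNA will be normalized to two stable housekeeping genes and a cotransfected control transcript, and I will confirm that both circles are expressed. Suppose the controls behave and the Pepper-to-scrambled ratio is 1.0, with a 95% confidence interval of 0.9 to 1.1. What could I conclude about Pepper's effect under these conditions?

A ratio of 1.0 would be uninformative if your assay were mostly measuring something Pepper could not change. After transient transfection, the obvious candidate is plasmid DNA, which carries the same sequence as the message. Your DNase treatment and clean controls without reverse transcriptase deal with that. The four mNeonGreen copies could give several amplicons per transcript, depending on where your primers sit, but that factor is the same in both groups and cancels.

Could normalization hide a real change? Unequal delivery of plasmid is tracked by the cotransfected transcript, and RNA input by the two stable housekeeping genes. Pepper would have to shift the control transcript in step with the reporter to conceal an effect, and that would show up against the housekeeping genes. The scrambled circle matches the burden of expressing a small RNA, and you will have confirmed that both circles are present. Plasmids delivered together also largely enter the same cells, so an effect is unlikely to be diluted much by reporter cells lacking Pepper.

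The result would make biological sense as well. Pepper binds the tDeg peptide and shields the protein from degradation, which requires no change in its message. Although that pairing derives from Tat and TAR, your EFS promoter has no TAR element through which it would be expected to drive transcription. Your measurement would not itself show that the protein was stabilized, or exclude offsetting changes in RNA synthesis and decay, but a statement about transcript abundance depends on neither.

With the interval calculated across your six independent experiments, you would have a real bound on the effect, which says more than a failure to reach significance. I would go ahead without additions. You could conclude with good confidence that, relative to the scrambled circle, Pepper has no appreciable effect on the abundance of this EFS-driven reporter transcript in HEK293T cells at 24 hours, with the data compatible with changes of only about 10% in either direction.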